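Dear colleague,

Have you ever wondered which cells a selection rule leaves out? Brain immune cells called microglia are usually picked out by surface proteins, including CD11b. When they develop without a particular actin regulator, some lose much of that protein, for unknown reasons. The usual selection then risks discarding the most altered cells.

Something similar happens in sensory neurons given a heavy dose of a fluorescent gene vector. Some of the brightest lose the stain that identifies them as neurons, possibly because overexpression disrupts protein synthesis. Counting stained cells understates delivery and hides damage. In both cases, being badly affected makes a cell harder to find.

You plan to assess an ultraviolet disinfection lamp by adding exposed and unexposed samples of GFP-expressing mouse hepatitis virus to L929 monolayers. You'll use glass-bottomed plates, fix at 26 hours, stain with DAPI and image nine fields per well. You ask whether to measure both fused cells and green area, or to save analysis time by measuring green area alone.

Your shorter route also recognises affected cells by something that they can lose, and such rules miss the worst cases. GFP stands where CD11b and the neuronal stain stood. In this infection it peaks around 20–24 hours, and dying cells then lose it rapidly, although some syncytia remain attached. Their nuclei would pass as uninfected. The unexposed sample will probably suffer most from this, so you would underrate the lamp.

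Please take the first route, and make sure that fused cells are found without consulting GFP. You need no extra marker, unlike the microglia workers, because fusion leaves clusters of DAPI-stained nuclei. Tune the clustering to recover syncytia that you have marked by hand, including dark ones, while finding almost none in equally dense uninfected wells. Bring fixation forward to the peak found in a pilot, and report syncytia, GFP area and cell number for every exposure.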